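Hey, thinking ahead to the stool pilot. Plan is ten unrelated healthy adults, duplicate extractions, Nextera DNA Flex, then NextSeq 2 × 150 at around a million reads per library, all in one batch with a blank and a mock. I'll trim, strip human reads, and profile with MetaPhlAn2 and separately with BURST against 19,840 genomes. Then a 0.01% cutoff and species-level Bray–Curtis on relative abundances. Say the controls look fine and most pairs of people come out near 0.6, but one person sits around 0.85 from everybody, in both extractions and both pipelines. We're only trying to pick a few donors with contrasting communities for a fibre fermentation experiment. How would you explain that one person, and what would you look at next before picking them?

A Bray–Curtis value of 0.85 means this person shares about 15% of their species abundance with the others, against the usual 40%. Any explanation has to move roughly a quarter of the community.

Shallow sequencing can't plausibly do that. At a million reads, a species at 1% gets roughly 10,000 reads and one at your cutoff gets about 100. MetaPhlAn2 uses only marker reads, so it will be patchy near the cutoff, but even a hundred missed species at 0.01% total just 1%. Bray–Curtis is driven by the abundant species, which you will measure well. Heavy human contamination would have to remove nearly all the reads to matter, and that would be obvious.

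Both pipelines could also miss an abundant organism absent from their references, distorting what remains after normalisation. Common adult gut species are reasonably well covered, though, so I would only pursue that if this person's mapped fraction were unusually low. Likewise, duplicate extractions share one stool, so a bloom during warm storage would appear in both. It would need to be large, and would usually show as abundant Escherichia or similar facultative organisms, which is unlikely with prompt freezing.

I would read this as a real, distinctive community. The likeliest explanation, assuming a typical Western cohort, is a person dominated by Prevotella copri among people richer in Bacteroides. One species at 40–60%, displacing the usual shared ones, can readily produce that distance. Look at their top ten species and which ones contribute most to the dissimilarity, glance at usable reads and mapped fraction, and ask about recent antibiotics, illness, diet and sample handling. If you see Prevotella or other ordinary gut anaerobes, pick them, and confirm the profile on the fresh donation you actually ferment. They provide the compositional contrast you want, and the fermentation will show whether it changes fibre use.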